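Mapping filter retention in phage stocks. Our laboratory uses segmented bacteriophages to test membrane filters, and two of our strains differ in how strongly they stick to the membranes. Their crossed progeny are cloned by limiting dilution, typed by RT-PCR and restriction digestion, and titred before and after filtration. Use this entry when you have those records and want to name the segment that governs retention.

1. Sequence all segments of the stock you actually filtered, together with both parents. Dilution cloning can leave mixtures that digests miss, even at proportions Sanger sequencing reveals.
2. Read the raw traces, because a consensus hides mixtures. Two parental bases at several positions indicate both versions.
3. Record departures from the parental sequences, since these could alter retention.
4. Replaque, then genotype and filter several subclones. Differing results suggest a mixed stock.
5. Name the segment only when retention follows it across verified clones, including independent and reciprocal ones, because siblings share mutations.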